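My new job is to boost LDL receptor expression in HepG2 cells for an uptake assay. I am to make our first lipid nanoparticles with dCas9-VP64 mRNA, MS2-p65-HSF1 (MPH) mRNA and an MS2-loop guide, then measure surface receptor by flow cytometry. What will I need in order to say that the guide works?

If I rushed and compared only with untreated cells, I could credit the guide for something the mix did. Excess MPH can activate the J-Lat HIV reporter without a targeting guide, though that isn't established for host genes. I'll start with dCas9-VP64, MPH and guide at 0.8 : 0.00625 : 1 by mass, and run an identically formulated, equally dosed scrambled MS2-loop guide beside untreated cells. If scrambled raises staining, I'll reduce MPH alone first. I'll accept my guide only if it clearly beats scrambled.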